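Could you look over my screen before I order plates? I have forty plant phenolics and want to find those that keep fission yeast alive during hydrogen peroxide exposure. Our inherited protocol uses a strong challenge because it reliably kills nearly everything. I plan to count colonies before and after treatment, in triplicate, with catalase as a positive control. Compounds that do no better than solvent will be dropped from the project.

Most people would start with the inherited dose and trust the negatives as long as catalase worked. But peroxide changes how it kills as the dose rises, so equally lethal doses may differ in what can rescue them. Catalase removes the peroxide itself and cannot show whether subtler protection is being hidden.

1. Run twofold dilutions down from your usual challenge, plus zero, keeping growth phase, density, temperature and time constant.
2. Pick the lowest concentration at which killing levels off. Empty plates mark only your detection limit, so plate more cells if necessary.
3. Screen there, with the inherited dose as a stringent second arm. Include peroxide-free controls, and measure residual peroxide to spot simple depletion.
4. Divide final by initial counts, then take log10(compound survival / solvent survival). Compare this score directly between arms, with confidence intervals.

Keep compounds that work only in the milder arm, labelled as dose-dependent. This advice extends from glucose-induced death in budding yeast, so the size of any masking in your system is uncertain. Your two arms will measure it.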